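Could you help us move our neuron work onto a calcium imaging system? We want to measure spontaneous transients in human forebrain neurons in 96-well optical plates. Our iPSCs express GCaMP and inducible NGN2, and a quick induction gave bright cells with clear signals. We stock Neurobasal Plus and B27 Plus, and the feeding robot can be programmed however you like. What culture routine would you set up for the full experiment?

The tempting choice is to load the robot with Plus and use it from seeding onward. You would probably see transients, but young NGN2 neurons placed directly in Plus take on a more posterior identity, even after forebrain patterning. That happens in the culture regardless of how you measure activity. Program two feeding phases, with a retinoid-free week first.

Count replating as day 0.

On day −8, begin patterning with LDN193189 at 500 nM and PD0325901 and IWP2 at 1 µM each. Use E6 for one day, followed by N2B27 for five. Completing this before induction establishes the forebrain identity that your feeding schedule will protect.

On day −2, check that spare wells express PAX6 and FOXG1 with minimal SOX10. Wash off the inhibitors and start doxycycline at 2 µg/mL.

On day 0, seed coated optical plates in ordinary Neurobasal with B27 minus vitamin A. Add your normal maturation factors, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Optimize density for your imaging. Make sure no reservoir contains Plus.

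On day 2, exchange 70% using that same mixture.

On day 5, treat for one hour with 1 µg/mL mitomycin C to stop remaining cells from dividing. Remove it completely and feed retinoid-free medium with 100 nM RO4929097.

On day 7, load Neurobasal Plus/B27 Plus, which by now has little effect on regional genes. Schedule half changes every four to five days.

On day 14, stain spare wells. About four cells in five should show FOXG1, and a similar share TBR1, while HOXA1 and PRPH expression should be low.

This routine rests on only a handful of lines, and the best switching day is unknown. On your first plate, reserve columns for Plus from day 0, Plus from day 7 and no Plus, and compare those four markers.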